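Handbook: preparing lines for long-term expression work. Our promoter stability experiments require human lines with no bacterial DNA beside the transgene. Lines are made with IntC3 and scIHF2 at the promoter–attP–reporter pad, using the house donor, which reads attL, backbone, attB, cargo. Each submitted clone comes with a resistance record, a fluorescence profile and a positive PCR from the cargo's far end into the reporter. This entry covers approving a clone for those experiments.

The house donor carries attL as well as attB. These sites might be expected to excise the backbone first, but IntC3 tends to insert the complete plasmid through attL.

1. Draw promoter–attP–backbone–attB–cargo–attL–reporter as the default. This locus passes the submitted PCR, so the paperwork cannot justify approval.

2. Run promoter-to-backbone PCR, because it directly detects that arrangement.

3. Run promoter-to-cargo and backbone-to-reporter PCRs alongside it. Short products from both indicate whole-plasmid attB entry, whereas cargo joined to the pad at both ends suggests a backbone-free insert. Evidence for the preference is limited, so test every route.

4. Subclone, sequence both junctions, check internal order by PCR, and run a Southern with a fragment reaching the genomic flank. Mixed colonies and extra copies can confuse the junction pattern.

5. Remove retained backbone separately with Cre or Flp. This requires directly repeated loxP or FRT sites around it, so rebuild the donor if they are missing.

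6. Approve only after sequencing the backbone-free junction and obtaining a negative backbone PCR, because excision can be incomplete.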